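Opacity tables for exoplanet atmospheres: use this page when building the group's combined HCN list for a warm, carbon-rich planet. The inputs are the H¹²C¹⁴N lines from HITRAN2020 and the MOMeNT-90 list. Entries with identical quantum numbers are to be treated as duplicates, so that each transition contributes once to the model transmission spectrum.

The duplicate test depends on upper J, which HITRAN2020 gets wrong, through its branch letter, for roughly two in five fully assigned H¹²C¹⁴N lines.

1. Fetch their parent list, almost always ExoMol 2014, and align temperature and abundance conventions so intensities compare.
2. Match only on lower-state assignment, wavenumber (within 0.005 cm⁻¹) and intensity (within twofold), since these are intact.
3. Correct conflicting branches and flag unmatched lines, because wrong labels make the merge drop or double-count transitions.
4. Merge on the repaired labels without a wavenumber window, taking MOMeNT-90's labels as supplied.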